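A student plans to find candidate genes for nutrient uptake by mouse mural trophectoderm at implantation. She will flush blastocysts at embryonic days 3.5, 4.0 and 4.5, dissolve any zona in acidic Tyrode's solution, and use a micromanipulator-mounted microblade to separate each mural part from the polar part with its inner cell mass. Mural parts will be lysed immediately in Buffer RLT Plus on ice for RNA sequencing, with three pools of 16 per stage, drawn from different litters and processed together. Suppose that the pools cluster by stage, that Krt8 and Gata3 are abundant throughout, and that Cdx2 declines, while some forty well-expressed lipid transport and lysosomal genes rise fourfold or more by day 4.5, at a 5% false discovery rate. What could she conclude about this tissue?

I first want to know whose RNA is in these tubes. By day 4.5, primitive endoderm has formed and its parietal derivatives are beginning to move along the inside of the mural wall. That lineage expresses endocytic and lipid-handling genes, and abundant Krt8 and Gata3 wouldn't exclude a few such passengers. However, the cut removes the inner cell mass, where most endoderm still sits. If stray cells supplied roughly 3% of the RNA, they would need to express a gene at about a hundred times the earlier mural level to raise it fourfold. That could happen for an occasional endoderm marker, but it is an unlikely explanation for forty well-expressed genes, including lysosomal genes that trophectoderm already uses. She can check Sox17, Gata4 and Pdgfra in the same data.

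I also wonder about the acidic Tyrode's solution, since mainly the younger embryos will need it. To create this pattern, a brief exposure would have to remove three quarters of these particular transcripts before lysis. With prompt dissection, I would expect at most a small stress response. Processing the pools together and drawing on different litters also makes a technical origin for the stage clustering unlikely.

The fall in Cdx2 doesn't make me doubt the tissue's identity. Mural trophectoderm normally lowers Cdx2 as it differentiates for implantation, and persistent Krt8 and Gata3 fit that picture.

I think she can conclude that mural trophectoderm increases the relative expression of lipid transport and lysosomal genes as it differentiates between days 3.5 and 4.5, consistent with a growing capacity to take up and digest nutrients. Those forty genes are sound candidates, which is what she set out to find. Showing that uptake actually rises, or depends on any of them, would be the next experiment, using labelled lipid or protein and gene perturbation.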